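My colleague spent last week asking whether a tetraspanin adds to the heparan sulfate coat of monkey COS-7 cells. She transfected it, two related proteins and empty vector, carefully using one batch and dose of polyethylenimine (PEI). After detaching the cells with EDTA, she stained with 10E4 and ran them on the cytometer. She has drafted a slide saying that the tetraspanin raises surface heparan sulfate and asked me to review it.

The slide is premature, because every sample received a reagent that pulls heparan sulfate off the surface. If only her tetraspanin hinders that removal, it will beat its relatives however carefully she matches the PEI. Such protection has limited evidence behind it, but she can test for it. I would rerun the plasmids with both PEI and Lipofectamine, confirming similar surface expression and using untreated cells to check that the lipid itself spares staining. A gain beyond untreated cells with both supports her claim. If the protein only narrows PEI's deficit, the slide should say "PEI-dependent."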